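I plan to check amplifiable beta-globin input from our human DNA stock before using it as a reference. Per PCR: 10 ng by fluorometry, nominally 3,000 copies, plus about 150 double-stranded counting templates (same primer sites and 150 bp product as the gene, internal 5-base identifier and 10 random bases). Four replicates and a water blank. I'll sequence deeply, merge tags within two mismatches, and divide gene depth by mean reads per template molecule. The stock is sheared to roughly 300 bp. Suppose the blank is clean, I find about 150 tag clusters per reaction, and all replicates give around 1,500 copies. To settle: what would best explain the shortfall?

Fluorometry counts DNA mass, whereas PCR counts only fragments that span both primer sites. For a 300 bp fragment covering a given point, the chance of containing a whole 150 bp target is roughly (300 − 150)/300, or one half. A broad size distribution shifts that somewhat, but 3,000 nominal copies should give something near 1,500.

The clean blank argues against contamination, and 150 clusters shows that the counting templates were recovered as expected. Among about a million possible tags, merging within two mismatches should lose only around five per reaction.

Could the counting templates amplify better than the gene and make it look scarce? They would need a sustained advantage of roughly 2 to 3% per cycle over 30 cycles. With identical primer sites and length, and only 15 internal bases changed, there is little reason to expect that, and fragmentation already predicts the whole gap.

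Shearing is the best explanation: about half the beta-globin copies are broken within the amplicon, leaving roughly 1,500 amplifiable copies per 10 ng.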